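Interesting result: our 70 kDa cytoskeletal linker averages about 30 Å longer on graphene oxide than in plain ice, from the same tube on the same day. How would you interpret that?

My first bet is that most molecules in plain ice have a disordered end, probably from damage at the air-water interface. Graphene oxide may protect that end, or hold a naturally mobile one still.

I'd work through the possibilities in this order:

1. A missing end. Using the same generous box and mask, check whether matching views show the same core with one region absent. Crisp short classes can hide an intact minority, so take the full ice stack, including rejects, remove the dominant short classes and repeat 2D with more classes, since 3D may separate them less cleanly. Keep even sparse full-length classes with secondary structure. There may be none, but any that add views missing on the support are worth merging with those data.
2. Foreshortening. An elongated protein tends to lie flat on graphene oxide, whereas in plain ice it can tilt. A 150 Å rod tilted by 37° loses 30 Å in projection. Compare length distributions from a few hundred particles or many classes, expecting a continuous spread with all domains present.
3. A real change in shape. The support may favour an extended state or pull a hinge open, or the interface may compact the protein. Increased spacing between recognisable domains in matching views would support this.

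If the existing images don't settle it, a few tomograms or tilt pairs can give you lengths in three dimensions. SEC-SAXS would then show which is closer to the solution state, and FRET between the ends is an alternative. I'd hold off on calling it a functional extension until one of those agrees.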